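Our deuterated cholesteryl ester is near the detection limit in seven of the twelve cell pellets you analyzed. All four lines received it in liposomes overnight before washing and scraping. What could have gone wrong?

My best bet is that the cells hydrolyzed it. Liposomes reach lysosomes, where acid lipase cleaves cholesteryl esters well within an overnight incubation. Poor uptake comes next, followed by losses during harvest or extraction.

First, ask us to look for the label in free cholesterol or, if the fatty acid was labeled, in triglycerides and phospholipids. Plenty there means hydrolysis, while little anywhere suggests poor delivery, especially if the seven cluster by cell line. Low endogenous lipids suggest too few cells, and a weak internal standard points to our extraction or measurement.

Next time, try a 2 to 4 hour pulse with and without 10 µM lalistat 2 to block the lipase. Send larger, counted pellets and some dosing medium, since the ester incorporates poorly into liposomes and may deliver better in reconstituted LDL.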